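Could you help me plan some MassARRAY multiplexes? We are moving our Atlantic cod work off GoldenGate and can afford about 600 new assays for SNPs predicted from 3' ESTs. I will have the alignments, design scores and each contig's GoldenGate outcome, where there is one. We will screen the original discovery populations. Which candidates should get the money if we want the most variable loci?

EST SNPs begin as mismatches between aligned reads. An assay for one can fail, reveal a polymorphism, or work but show only one allele.

On cod GoldenGate follow-ups, failed and untried contigs give markers about half the time, and monomorphic contigs about a third. Lumping all the disappointments together therefore wastes candidates or money. That ranking is a reasonable starting expectation on MassARRAY, though it isn't established there.

Keep sites with four or more reads and a minor allele frequency above 25%. Give most slots to untried and failed contigs, using new SNPs on the latter. To check the ranking, include roughly 150 assays from each of the three groups, as fewer can hide the gap, and compare markers per assay.

For later orders, ignore history if yields are similar, and keep retrying failed contigs if they match untried ones. If monomorphic contigs trail, compare again at matched depth, minor-allele read count and design score. This tests whether history adds information, without explaining why. Rank by those measures if the gap closes, and otherwise keep monomorphic contigs last.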